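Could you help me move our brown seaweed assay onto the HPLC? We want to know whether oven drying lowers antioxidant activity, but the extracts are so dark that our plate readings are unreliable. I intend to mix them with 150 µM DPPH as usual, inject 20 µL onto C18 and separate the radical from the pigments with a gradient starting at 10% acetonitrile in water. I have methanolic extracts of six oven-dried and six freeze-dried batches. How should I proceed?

Find out how much DPPH your separation requires before using any extract. Inject it alone in methanol at 0.5, 1, 1.5, 2, 2.5 and 3 mM, keeping your gradient and 20 µL volume and leaving acid out of the eluents. Such an aqueous start turns radical into its reduced form, DPPH-H, so at 150 µM even your control will probably show no radical peak.

For each injection, divide the radical's area at 517 nm by that of the earlier DPPH-H peak at 330 nm. Plot this against concentration and work beyond the point where it stops rising, making sure the detector is not saturated. A final 2.5 mM is a sensible candidate, but the evidence for it is narrow, so let your plot decide.

To obtain that concentration, add 100 µL of extract to 500 µL of 3 mM DPPH. You will need stronger extracts than in the plate. Match incubation times, calculate inhibition as 100 × (control area − sample area)/control area, and compare drying treatments at equal seaweed dry mass.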